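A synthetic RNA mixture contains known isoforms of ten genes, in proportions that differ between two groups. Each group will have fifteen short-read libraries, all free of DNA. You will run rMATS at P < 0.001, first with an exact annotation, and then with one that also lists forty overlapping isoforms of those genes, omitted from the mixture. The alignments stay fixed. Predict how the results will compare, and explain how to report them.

Model answer: Contaminating DNA might ordinarily explain odd calls, but these libraries have none.

The second analysis draws its candidates from a list containing absent items. Testing whether counts differ does not establish that a candidate exists, and absent items can appear to change, probably by sharing evidence with present ones.

The forty omitted isoforms overlap molecules whose proportions do change. Expect more significant calls and a larger false share, though the size cannot be predicted. Reading every gain as real would overstate the splicing differences.

Because rMATS constructs events from the annotation, the additions can include both real events and structures missing from the mixture. The strict cutoff cannot be trusted to remove all the latter, while discarding every new call would lose the former. Match events by coordinates, allowing swapped labels, and check each of the two whole paths against the known transcripts. Accept only events with both paths present, and report unsupported calls divided by all significant calls for each annotation.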